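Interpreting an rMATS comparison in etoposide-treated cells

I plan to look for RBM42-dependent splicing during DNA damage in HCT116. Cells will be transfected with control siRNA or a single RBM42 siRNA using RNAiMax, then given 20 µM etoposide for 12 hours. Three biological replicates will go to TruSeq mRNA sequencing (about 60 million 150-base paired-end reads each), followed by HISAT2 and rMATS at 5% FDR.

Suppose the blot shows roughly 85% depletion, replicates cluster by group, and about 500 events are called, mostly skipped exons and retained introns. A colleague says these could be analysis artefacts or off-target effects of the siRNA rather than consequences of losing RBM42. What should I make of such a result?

Your colleague's two explanations can be sized separately. At 5% FDR, 500 calls nominally include about 25 false ones. rMATS can be optimistic with three replicates, particularly at low junction counts, but even a rate four times higher leaves 400 real differences. At your depth, a well-expressed event with roughly 100 informative reads per sample has an inclusion sampling error of about three points per group, small beside a shift of 15 or 20. At ten reads it approaches ten points, so the weak calls will concentrate there. Mapping biases and etoposide's own splicing effects are shared by both arms, and your replicates separate by treatment.

Off-target activity would reproduce across replicates, so neither clustering nor FDR excludes it. However, seed-mediated repression typically lowers unintended transcripts by some tens of percent, against a nearly sevenfold loss of RBM42. To explain most of your list, the siRNA would have to hit a splicing regulator hard enough to outweigh that loss. This is possible, but RBM42 is itself associated with the spliceosomal tri-snRNP, and skipped exons and retained introns are what you would expect from depleting it. A strong accidental hit should also show up in your expression data.

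I would read the result as a real splicing change, most of it probably caused directly or indirectly by losing RBM42 in etoposide-treated cells. Prioritise events with at least about 20 junction reads per sample and inclusion changes of ten points or more. Before building a mechanism on any particular event, confirm it by RT-PCR with a second siRNA or an siRNA-resistant rescue, since that is where a single siRNA could mislead you. Calling the changes specific to DNA damage would also need untreated arms, but the planned comparison is a sound way to find RBM42-dependent candidates.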